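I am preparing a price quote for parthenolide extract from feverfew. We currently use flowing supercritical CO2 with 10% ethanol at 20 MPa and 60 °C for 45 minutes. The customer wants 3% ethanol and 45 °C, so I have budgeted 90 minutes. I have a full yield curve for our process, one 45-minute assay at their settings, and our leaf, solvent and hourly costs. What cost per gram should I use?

The usual costing keeps your present maximum yield and fits a slower rate to the new assay. Its flaw is that milder settings can lower the maximum too, so you could badly underquote. They can also nearly catch up. Experience is mixed, so test your leaf before pricing.

Collect calibrated, timed fractions under both settings for at least 90 minutes. Plot cumulative yield per gram against F = flow × time / leaf mass, covering your production value of F. Fit Y = A × (1 − exp(−kF)), with separate A and k for each setting.

Multiply the 45-minute yield at the customer's settings by the gain on that same curve from 45 to 90 minutes. Allow about 1.1 only if it has flattened, and otherwise use the measured gain. Check a low plateau by re-extracting the residue at your current settings.

Cost per gram is then the 90-minute batch cost divided by (leaf mass × predicted yield). If that is too high, vary ethanol and temperature together and offer a shorter run with a higher plateau.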